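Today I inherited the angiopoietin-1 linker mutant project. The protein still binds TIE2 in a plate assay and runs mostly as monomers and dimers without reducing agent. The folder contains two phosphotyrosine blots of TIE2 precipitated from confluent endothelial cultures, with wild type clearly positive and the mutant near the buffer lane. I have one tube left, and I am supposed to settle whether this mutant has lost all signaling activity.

The natural first move is another blot with more protein and a longer time course. That could empty my tube without answering anything. Such small oligomers might activate receptor only in patches along cell contacts, and every lysate would bury those patches in the remaining TIE2, whichever time I picked.

I'll spend the protein on confluent coverslips instead, titrating from about 300 ng/mL for one hour. Buffer sets my baseline, wild type is my positive, and angiopoietin-2 shows recruitment with little activation. After fixing, I'll stain nuclei, total TIE2 and pTyr992, keeping exposures constant and below saturation.

The number I need is background-subtracted phospho divided by total TIE2 within each contact, since brightness alone could just mean more receptor arrived. I'll draw several hundred outlines per condition on coded images with phospho switched off, and do three independent runs.

If the mutant repeatedly beats buffer, it retains weak junctional activity. If it doesn't and the controls work, I'll report it inactive at these doses. Neither outcome would prove that oligomer size caused the faint blot.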